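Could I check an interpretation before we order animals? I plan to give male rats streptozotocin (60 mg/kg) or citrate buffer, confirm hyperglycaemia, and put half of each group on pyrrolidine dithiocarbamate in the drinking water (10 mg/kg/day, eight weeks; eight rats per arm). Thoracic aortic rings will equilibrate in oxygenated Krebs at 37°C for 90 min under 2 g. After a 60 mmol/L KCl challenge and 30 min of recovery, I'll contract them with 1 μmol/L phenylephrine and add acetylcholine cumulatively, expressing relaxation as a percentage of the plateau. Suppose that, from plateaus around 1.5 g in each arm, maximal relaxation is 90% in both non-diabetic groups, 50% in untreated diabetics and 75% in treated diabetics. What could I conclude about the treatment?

Acetylcholine relaxes rat aorta mainly by releasing endothelial nitric oxide, so the comparison tests that pathway from the endothelial receptor through to the muscle. Percentage relaxation can mislead when groups start from different tensions, since a stronger contraction is harder to reverse and changes the denominator. Here all plateaus are about 1.5 g, so the relaxations are roughly 1.35 g in non-diabetics, 0.75 g in untreated diabetics and 1.13 g in treated diabetics. Small differences in starting tone could not plausibly explain those gaps.

A second question is whether the difference lies in the muscle's response to nitric oxide. To explain these results, diabetes would have to impair that response substantially, whereas maximal relaxation to nitric oxide donors is usually preserved in this model at eight weeks. Reduced endothelial nitric oxide availability is the likelier explanation, and a sodium nitroprusside curve would confirm the location.

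Diabetic rats also drink several times more than controls, so identical bottle concentrations would give unequal doses. The plan specifies 10 mg/kg/day, however, which implies adjusting concentration to water intake and body weight. The central comparison is also between two diabetic groups, so extra drinking could alter the dose to which the benefit is attributed but could not create a false benefit.

Provided the differences hold across animals, the conclusion is that pyrrolidine dithiocarbamate partly preserves acetylcholine-induced, endothelium-dependent relaxation in diabetic aorta. It prevents 25 of the 40 percentage points lost, or about 60% of the deficit, without changing maximal relaxation in healthy rats. Because treatment starts soon after diabetes is confirmed, this supports protection, with reversal of established dysfunction left untested. The experiment does not distinguish NF-κB inhibition from antioxidant or metabolic actions, although glucose and weight records would show whether the diabetes itself became milder. The design is suitable for that conclusion as planned.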